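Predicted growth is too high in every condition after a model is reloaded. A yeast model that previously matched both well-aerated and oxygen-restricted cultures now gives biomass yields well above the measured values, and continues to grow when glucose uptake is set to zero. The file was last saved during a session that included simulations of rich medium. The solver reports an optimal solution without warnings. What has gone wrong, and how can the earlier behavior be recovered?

Most likely the rich medium was saved with the model. Exchange bounds are stored in the file, so amino acids and other supplements are still supplying carbon and energy. The solver gives no warning because the problem is mathematically valid.

1. Set glucose uptake to zero, optimize, and list all boundary reactions importing material. In COBRApy, model.summary() shows actual uptake and model.medium shows what is permitted. Organic uptake identifies the source.
2. Close all uptakes by setting exchange lower bounds to zero, then reopen only your original medium: glucose, ammonium, phosphate, sulfate, oxygen, water, protons and required ions or vitamins. Restore sterol and fatty acid supplements only where you used them before.
3. If growth without glucose persists, look for added sinks or altered reaction directions. With all uptake closed and the maintenance lower bound at zero, maximize ATP hydrolysis. Anything above zero indicates an energy-generating cycle.
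4. Check that maintenance has its original value, then rerun both aeration conditions. Yields should match again, and removing glucose should give zero growth or infeasibility, since maintenance cannot be met.

If they still differ, compare bounds, stoichiometry and objective against a backup or the published release, and reapply only your intended edits. In future, keep the base file read-only and set media inside a "with model:" block, which reverts changes automatically.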